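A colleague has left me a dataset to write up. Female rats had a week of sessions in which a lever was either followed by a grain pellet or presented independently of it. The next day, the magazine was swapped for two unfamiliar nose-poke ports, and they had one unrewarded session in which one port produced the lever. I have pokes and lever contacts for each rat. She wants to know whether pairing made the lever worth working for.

Do I need to request more sessions? I would if this were an ethanol cue. There, an initial test can come up empty, with preference appearing only on some later days and perhaps only in sign-trackers, so I'd want about four daily tests. A quick habituation wouldn't be a dependable substitute, and the idea that exploring new ports hides the effect hasn't been established.

But these rats were trained with grain pellets. For food cues, labs commonly detect conditioned reinforcement in one session without describing any habituation. Her design fits the question, and I'll analyze it as it stands.

I'll subtract inactive from active pokes for each rat, then report the paired mean minus the unpaired mean with a confidence interval. A reliably positive difference means that pairing made the lever a reinforcer. My other planned comparison is between paired rats that engaged the lever in training and those that didn't, with correction for the two tests. Contacts with the earned lever go in as evidence of attraction only.

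Timing isn't uniform across labs, so I'll plot both ports' raw counts to check that ours look as expected, and then write it up.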